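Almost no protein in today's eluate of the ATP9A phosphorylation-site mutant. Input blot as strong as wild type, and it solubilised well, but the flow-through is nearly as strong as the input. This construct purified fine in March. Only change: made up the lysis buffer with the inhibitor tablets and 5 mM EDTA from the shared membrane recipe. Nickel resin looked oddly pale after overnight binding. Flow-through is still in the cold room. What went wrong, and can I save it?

The EDTA almost certainly stripped the nickel. Overnight exposure to 5 mM is too much for ordinary nickel resin, and it explains both the pale beads and the unbound protein. The protein is probably recoverable, so I'll keep the flow-through cold and start today.

The quickest rescue is an EDTA-tolerant resin such as Ni Sepharose excel, if I can borrow some, or a second affinity tag if the construct has one. Otherwise, the EDTA needs to come out before I add fresh resin. I'll dialyse against at least 20 volumes of cold EDTA-free buffer for three rounds, two of about two hours and one overnight, keeping the usual salt and glycerol and the detergent above its CMC. For a small volume, a desalting column is faster. Adding magnesium alone is less dependable, because EDTA binds nickel far more tightly.

Next I'll spin out aggregates at 100,000 g for 30 minutes, check that the pH is 7.5 to 8, and add fresh EDTA-free inhibitors and my usual binding concentration of imidazole. Before committing everything, I'll try 1 mL on 25 µL of fresh resin for an hour. If the beads stay blue and pull down ATP9A, the rest can bind for two hours, followed by the March washes and elution. If they stay blue but nothing binds, I'll blot for the His tag and check the band size, since it may have been clipped during the wait.

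Because this mutant has no activity to check, I'll judge it by gel filtration against the March prep or wild type. A symmetrical peak at the usual position is good enough to proceed, whereas mostly void material or heavy degradation means starting from fresh cells.

The pale resin can be washed and recharged with 100 mM nickel sulfate. For the next prep, I'll omit the EDTA, check that the tablets are EDTA-free too, and add a warning to the shared recipe.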